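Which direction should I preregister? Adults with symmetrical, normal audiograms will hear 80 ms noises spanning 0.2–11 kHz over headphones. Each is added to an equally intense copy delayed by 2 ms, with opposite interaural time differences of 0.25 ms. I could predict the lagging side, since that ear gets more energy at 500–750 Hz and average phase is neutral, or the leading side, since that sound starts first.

Best answer: A better ear might bias such judgments, but your audiograms cover that.

What matters is that you have summarized an interference pattern using a narrow window and a long average. Interference can reverse a cue just outside the window, while averaging cancels fluctuations that an observer may weight unequally.

Your 500–750 Hz band does favor the lag, but 250–500 Hz and 750–1000 Hz both favor the lead. Momentary timing also swings, tending toward the lead as a band's envelope climbs and toward the lag as it drops. Your first option would make ordinary hearing look anomalous.

Preregister the leading side. Level differences carry the image to the lag when they agree throughout the spectrum, as they would at a delay of 0.25 ms, but alternating ones appear to have little net effect. Don't justify the prediction by the head start alone, though. The overlap itself favors the lead, probably because listeners give those climbing envelopes extra weight. To estimate its share, add trials with independent lead and lag noises at the same timing, and subtract those responses from the identical-noise responses.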